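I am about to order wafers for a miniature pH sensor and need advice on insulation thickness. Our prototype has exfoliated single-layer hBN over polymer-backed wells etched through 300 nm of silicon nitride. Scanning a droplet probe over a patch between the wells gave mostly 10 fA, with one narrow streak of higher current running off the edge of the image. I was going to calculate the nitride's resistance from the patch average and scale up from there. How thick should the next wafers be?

Hold the order until you know where that streak goes. It may be a wrinkle carrying protons, after they cross the hBN, sideways to a well outside your image. Thicker nitride would not close that route.

Map the coated prototype by atomic force microscopy out to the surrounding wells, and superimpose the currents. A matching ridge reaching a well supports this explanation, though evidence for such channels, presumably water-filled, is still slight. Without that connection, investigate damage or leakage. Judge the insulation from flat areas clear of ridges and rims, where 10 fA is just the noise floor.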